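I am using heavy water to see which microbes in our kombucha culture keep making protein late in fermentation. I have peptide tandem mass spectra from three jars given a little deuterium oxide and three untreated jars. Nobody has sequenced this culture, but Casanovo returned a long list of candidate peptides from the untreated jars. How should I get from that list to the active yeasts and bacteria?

Predicted sequences are fitted to your spectra, so a slightly wrong one with the correct mass can outcompete the real peptide and pass false discovery control. Rejecting it later cannot reinstate the loser. Therefore, admit only predictions scoring above 0.99 to your database, then search without cleavage at a 1% false discovery rate and quantify deuterium. The peptides freed from competition can outnumber those excluded. This threshold may need adjusting for kombucha, so search afresh at neighboring values, maximizing labeled peptides that occur in two or more jars and match believable organisms.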